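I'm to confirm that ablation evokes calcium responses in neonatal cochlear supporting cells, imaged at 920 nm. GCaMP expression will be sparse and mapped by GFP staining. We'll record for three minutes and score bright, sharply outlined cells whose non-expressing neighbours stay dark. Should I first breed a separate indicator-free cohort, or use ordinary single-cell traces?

I'll be reading light from living tissue, which can change optically and have that change assigned to the target. Bacteria do something comparable when they lighten a coloured broth and mask their own growth. Injured cochlea can brighten without indicator, for about a minute and with PPADS sensitivity, so diffuse signals need identically ablated negative tissue.

To fool me, though, that glow must pass my scoring rule. It's dim, indistinct and independent of expression, so it wouldn't pick out one GCaMP cell and spare its neighbours. Those neighbours already are negative tissue sharing the same lesion.

Ordinary traces will do. I'll subtract quiet background, take a 30-second baseline, and count rises that exceed three standard deviations and then decline.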